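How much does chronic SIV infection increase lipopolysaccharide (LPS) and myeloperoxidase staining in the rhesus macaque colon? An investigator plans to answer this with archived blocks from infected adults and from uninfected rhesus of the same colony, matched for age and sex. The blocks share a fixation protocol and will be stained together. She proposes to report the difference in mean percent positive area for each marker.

An animal's stained area reflects the normal level in its population, the effect of processing, any change associated with infection, and individual variation. As a simple model, write the uninfected group's expected mean as B + P and the infected group's as B′ + P′ + D. Here B and B′ are the baselines, P and P′ are the processing contributions, and D is the change of interest. The expected difference is then D + (B′ − B) + (P′ − P).

Trouble arises when the reference comes from another species, because B′ − B may be large. Uninfected adult male African green monkeys, for example, can stain as heavily as some chronically infected rhesus, as is known from a captive population with largely continuous epithelium and nearly clean axillary nodes. Against a rhesus reference, their ordinary baseline could be read as disease.

Here both groups are matched rhesus from one colony, so the baseline term cancels. Shared fixation and staining remove the processing term. The ordinary difference therefore estimates D, and the procedure follows.

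1. Stain both groups for each marker in a single run that includes negative controls.
2. Conceal infection status, and photograph 9–12 random fields of lamina propria per animal at 200× with unchanged settings.
3. Use one definition of a positive pixel for each marker, and calculate 100 × positive area ÷ lamina propria area in every field.
4. Average the fields to obtain one value per marker for each animal.
5. Subtract the uninfected group mean from the infected group mean.
6. Calculate the standard error as √(s₁²/n₁ + s₂²/n₂), where each s is a group's standard deviation and each n is its number of animals, and use it to form a Welch confidence interval.

The investigator should keep her design and report the two differences with their intervals.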